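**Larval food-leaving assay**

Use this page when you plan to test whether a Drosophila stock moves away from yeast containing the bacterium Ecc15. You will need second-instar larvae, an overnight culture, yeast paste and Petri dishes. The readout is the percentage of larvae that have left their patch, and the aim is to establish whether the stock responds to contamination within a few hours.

1. **Use LB or apple agar.** This matters most, because second-instar w1118 larvae rapidly leave stationary-phase Ecc15 on these media but stay on plain agar or agarose. We think, without proof, that the bacteria need the nutrients to become aversive.
2. **Resuspend live, pelleted cells in PBS at OD600 200.** Heat-killed cells trigger nothing.
3. **Blend 100 µL with 0.5 g of yeast.** This gives a nominal OD600 of 40, whereas doses of 5–10 act more slowly.
4. **Rest 100 µL patches on the plates for 30 minutes at room temperature.** This is a working starting point that may prove dispensable.
5. **Include clean yeast, add larvae and score for 2.5 hours.** The clean patch reveals ordinary wandering. On LB, expect over 80% of w1118 to leave Ecc15.
6. **Before accepting a negative from a plain arena, run both foods on it alongside LB.** The plate may be hiding the response.
7. **Decide once the clean controls stay put.** If larvae leave on neither plate, check the dose and an Ecc15 positive control on LB. If they leave both equally, either plate is acceptable. If they leave only on LB, use nutrient agar.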